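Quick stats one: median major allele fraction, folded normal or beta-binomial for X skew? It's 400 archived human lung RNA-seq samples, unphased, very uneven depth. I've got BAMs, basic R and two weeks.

Use a beta-binomial, folded because you're unphased. It accounts for uneven depth, whereas the median major allele fraction makes shallow samples look skewed. A folded normal is a reasonable cross-check in deep samples.

Count alleles at common heterozygous SNPs with ASEReadCounter in the females, dropping pseudoautosomal and known escape genes. Keep the deepest SNP per gene, requiring at least 10 reads and 10 genes per sample. In R, average VGAM's dbetabinom at p and 1 minus p, then maximise the summed log likelihood with optimize over 0.5 to 0.999. Fix overdispersion from each sample's autosomes and bootstrap genes for intervals.

Genome-wide imbalance can mimic skew, so also fit chromosomes 7 and 8, using the cohort's median overdispersion. Exclude samples where either reaches 0.60, checking that cutoff against your baseline.

Two weeks is enough if you start counting now. Without DNA genotypes, flag well-covered samples with unusually few X heterozygotes, because extreme skew looks homozygous.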